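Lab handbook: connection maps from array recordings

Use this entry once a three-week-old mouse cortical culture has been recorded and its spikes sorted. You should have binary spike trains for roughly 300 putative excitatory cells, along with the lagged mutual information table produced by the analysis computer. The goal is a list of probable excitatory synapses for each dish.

1. Check timing, because wrong lags can make synapses look negative. With precise spikes and variable delays, scan in roughly 1 ms bins and use each pair's cross-correlation peak lag. Verify this untested addition by simulation.
2. Count source and lagged target states (1 means firing), then calculate n11·n00 − n10·n01. Its sign distinguishes predicted firing from predicted silence, which mutual information rewards alike.
3. Remove negative pairs before thresholding. This matters most, ahead of background correction, because these largely unconnected pairs can swamp the highest scores and cut your yield severalfold.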